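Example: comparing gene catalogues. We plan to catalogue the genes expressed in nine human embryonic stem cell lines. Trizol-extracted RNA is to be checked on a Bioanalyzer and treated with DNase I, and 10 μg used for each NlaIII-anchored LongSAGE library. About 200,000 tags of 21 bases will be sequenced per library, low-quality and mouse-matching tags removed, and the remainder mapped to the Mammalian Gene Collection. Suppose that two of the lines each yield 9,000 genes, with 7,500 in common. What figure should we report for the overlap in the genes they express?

The shared genes make up 83% of either list, or 71% of the 10,500 detected altogether. But would an expressed gene necessarily be detected? Assuming roughly 300,000 mRNAs per cell, a transcript present at one copy per cell yields about 0.7 tags per library and is missed half the time. Thousands of genes are expressed at around this level, so even two libraries from identical RNA could disagree this much. Replicate libraries, or random resampling of the pooled tags, would show how much disagreement chance produces. We should report 7,500 genes detected in both lines (83% of each catalogue), stating that the true overlap in expression is undetermined and probably considerably higher.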